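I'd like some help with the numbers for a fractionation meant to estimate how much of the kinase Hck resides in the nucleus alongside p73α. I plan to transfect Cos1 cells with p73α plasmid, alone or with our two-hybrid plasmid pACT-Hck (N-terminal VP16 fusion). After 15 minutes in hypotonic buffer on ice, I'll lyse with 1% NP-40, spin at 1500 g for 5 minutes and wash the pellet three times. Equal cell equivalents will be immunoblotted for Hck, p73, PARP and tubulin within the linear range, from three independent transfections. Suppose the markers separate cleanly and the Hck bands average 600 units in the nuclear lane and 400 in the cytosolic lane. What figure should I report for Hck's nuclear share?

With equal cell equivalents and linear signals, the arithmetic is 600/(600 + 400), or 60%. What matters is which protein that describes.

The pACT two-hybrid vector is built to send its product to the nucleus, supplying a nuclear localization signal along with VP16. The N-terminal fusion also removes Hck's normal membrane targeting. Myristoylation needs glycine 2 exposed at the N terminus, and the palmitoylation of the shorter isoform depends on that step. Your construct therefore gains an import signal and loses its anchor. At roughly 65 to 70 kDa it diffuses through nuclear pores slowly, whereas signal-driven import takes minutes, against a day or more of expression. That could account for most of your nuclear signal, since native Hck is mainly on membranes and in the cytoplasm.

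Overexpression could also saturate Hck's normal binding partners, particularly in Cos1 cells, which amplify plasmids carrying an SV40 origin. But abundance alone supplies no import signal, and lowering the dose would leave the fusion's targeting unchanged.

Fractionation error is a smaller concern. Turning a true share of, say, 10% into 60% would require more than half the extranuclear Hck to contaminate the pellet. Clean markers and three washes argue against that, although tubulin doesn't track detergent-resistant membranes. Soluble nuclear protein can also leak out within minutes in 1% NP-40, which would lower the figure.

You can report 60% only as the share of VP16-Hck recovered in the nuclear fraction. It gives no estimate for Hck itself, whose share is probably much lower, and no correction will recover that number. Repeat with untagged or C-terminally tagged Hck with its native N terminus, at modest expression, with and without p73α. Add a membrane raft marker such as caveolin, and confirm the location by confocal immunofluorescence.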